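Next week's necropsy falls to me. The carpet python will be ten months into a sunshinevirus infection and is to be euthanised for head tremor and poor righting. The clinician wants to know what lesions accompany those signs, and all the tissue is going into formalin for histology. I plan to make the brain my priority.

Would brain let me down here? It does when the aim is routine culture from a carpet python infected for months, and then high-load swabs, liver and kidney come first. But this request is for histology, which needs no virus to grow, and brain is where lesions are most consistently found.

I will remove it whole with the hindbrain attached, fix it in ten volumes of 10% neutral buffered formalin, and submit it for haematoxylin and eosin sections alongside the routine organs.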